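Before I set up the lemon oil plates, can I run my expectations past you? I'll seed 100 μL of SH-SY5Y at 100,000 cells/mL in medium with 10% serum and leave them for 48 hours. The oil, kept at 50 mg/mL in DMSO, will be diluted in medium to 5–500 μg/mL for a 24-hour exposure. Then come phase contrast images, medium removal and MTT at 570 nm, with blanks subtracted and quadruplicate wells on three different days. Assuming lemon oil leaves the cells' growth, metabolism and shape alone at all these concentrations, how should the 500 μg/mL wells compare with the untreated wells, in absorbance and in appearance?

Let's start with what the plate reader sees. Absorbance at 570 nm comes from formazan, so it reflects how many cells remain attached and how actively each reduces MTT. If the oil does nothing, we need to ask what else differs between the wells. Going from 50 mg/mL to 500 μg/mL is a hundredfold dilution, so our top wells contain 1% DMSO and our untreated wells contain none.

Could that look like toxicity? DMSO can slow growth and alter neurites, and SH-SY5Y cells attach loosely, so any that round up may leave with the medium. However, we have cultures established for two days, 10% serum and an exposure shorter than a typical doubling time. Even slowing growth by a fifth would cost only roughly 10% of the final cell number. A large loss of signal with widespread rounding would normally take a few percent DMSO or a longer exposure. At 1%, we could see a small dip, but convincing toxicity is unlikely.

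Could the oil affect the signal without affecting the cells? It is poorly soluble, so droplets might scatter light, and some constituents might reduce a little MTT. But we have only 50 μg per 100 μL, and we remove that medium before the assay. The residue should contribute little beside the formazan from a healthy culture, although droplets may show in the images taken beforehand.

We should therefore expect the 500 μg/mL wells to read about the same as untreated wells or slightly lower, at roughly 90–100% of their blank-corrected absorbance. The cells should look much the same too, attached at similar density with their usual short processes and clusters. Adding wells with 1% DMSO alone will let us attribute any small dip correctly.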